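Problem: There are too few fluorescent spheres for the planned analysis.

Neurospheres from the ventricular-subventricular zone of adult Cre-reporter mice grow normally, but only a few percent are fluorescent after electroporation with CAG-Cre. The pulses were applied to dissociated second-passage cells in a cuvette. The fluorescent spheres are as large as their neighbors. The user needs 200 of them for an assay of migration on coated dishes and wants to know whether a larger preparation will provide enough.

A larger preparation should work. Scaling up is futile when plasmid is electroporated from the lateral ventricle of a living adult, because that route mainly reaches the ependymal layer and misses the sphere-forming lineage. Here, the sphere cells themselves were suspended in the DNA, so anatomy could not restrict access to them. Treat the shortage as an ordinary matter of efficiency and cell number.

1. Check the starting material. Use actively growing spheres, dissociate them gently, and confirm good viability. Use clean, endotoxin-free plasmid.

2. Run a mock electroporation and an unpulsed control. These show background fluorescence and how many cells the pulses kill.

3. If cells are scarce, try a few DNA amounts and pulse settings within the manufacturer's recommended range. Choose the condition that gives the most labeled spheres per input cell, since harsher pulses can improve uptake while reducing survival.

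4. Plate at a consistent low density to limit merging. After about a week, count spheres that exceed a diameter chosen in advance.

5. Calculate p by dividing fluorescent spheres by all qualifying spheres. Record S, the total number of qualifying spheres per cuvette.

6. Calculate the cuvettes required as 200 / (p × S). For example, if p were 0.05 and S were 1,000, you would need four. Add a spare to cover handling losses.

7. Expand the culture and run those cuvettes with the same cell number, volume and settings. Crowding more cells into one cuvette can change the efficiency on which your estimate rests.

8. Passage a few fluorescent spheres to confirm that they regrow, and pick the others for the migration assay. Cre recombination is permanent, so the label will persist after the plasmid is diluted out.

Direct transfection is appropriate for this question about behavior in culture, and no new mouse line is needed.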